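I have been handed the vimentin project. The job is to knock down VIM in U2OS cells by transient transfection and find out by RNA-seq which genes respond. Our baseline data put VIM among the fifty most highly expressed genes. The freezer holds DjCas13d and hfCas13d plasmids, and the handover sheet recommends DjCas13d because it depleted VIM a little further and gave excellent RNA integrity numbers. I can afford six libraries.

The counts I get will reflect both vimentin loss and whatever else the enzyme cuts. Binding its target switches Cas13d on against bystander RNAs, and VIM offers plenty of target. DjCas13d could therefore push hundreds of genes up or down with no visible rRNA damage, so those integrity numbers do not reassure me. A non-targeting guide leaves the enzyme off, so I cannot subtract the damage either.

I will use hfCas13d, which usually gives similar depletion with far fewer changes. If knockdown is inadequate, I will try other spacers first. My six libraries will be three targeting and three non-targeting, all with that enzyme.

Labs disagree about these variants, so I need to check in my own cells first. I will co-express untargeted mCherry and, at 48 hours, divide its signal with the VIM guide by its signal with the control guide. A ratio repeatedly below one suggests bystander cutting, though a normal ratio proves little. After sequencing, I will see whether mCherry or Cas13d transcripts fell, and confirm key hits with siRNA.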